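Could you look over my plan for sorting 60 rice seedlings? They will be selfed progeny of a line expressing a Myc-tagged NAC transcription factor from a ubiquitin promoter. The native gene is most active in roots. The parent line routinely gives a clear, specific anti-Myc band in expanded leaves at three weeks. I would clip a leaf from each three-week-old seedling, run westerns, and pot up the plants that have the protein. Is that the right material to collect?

Collect the leaves at three weeks, just as you propose. Leaf screening misleads when a protein is made there but fails to build up. Wheat constitutively expressing HA-tagged PLATZ1, for example, has plenty of transcript in expanded seedling leaves and no band, partly because the proteasome removes the protein. For an unfamiliar factor, I would therefore first compare leaves with the tissue of highest native expression. Your parent line has already shown that this protein is detectable in this tissue at this age, so you have no need to dig up roots or treat cells with an inhibitor.

Grow the progeny under your usual conditions and cut the same expanded leaf from each. Freeze the pieces promptly, extract them as you do for the parent, and load equal total protein. Put parental leaf extract and nontransgenic leaf extract on every gel, and stain the membranes to check loading and transfer. Repeat any blot on which the parental control fails. Then pot up the seedlings that show the expected Myc band.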